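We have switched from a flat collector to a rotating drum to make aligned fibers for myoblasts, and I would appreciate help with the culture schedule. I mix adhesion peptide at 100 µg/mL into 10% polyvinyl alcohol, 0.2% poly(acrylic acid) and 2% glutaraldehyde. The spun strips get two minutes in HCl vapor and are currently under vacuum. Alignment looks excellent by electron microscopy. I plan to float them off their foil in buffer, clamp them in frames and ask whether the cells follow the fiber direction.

Peel the strips off dry, and make 1 M NaOH the first liquid they touch. The drum changes orientation, but the cure still leaves blended peptide unsecured. Buffer would start extracting it, and you could end up with beautifully aligned fibers that hold cells no better than plain polymer.

Remove all foil, because aluminum reacts with NaOH and releases hydrogen. Wearing gloves and goggles against the corrosive base, immerse the strips in polypropylene frames for 12 hours at room temperature. No separate coupling is needed.

Only then wash with medium until its pH stops shifting from the fresh value. Mount the frames, apply ultraviolet light for 12 hours, and soak in medium for 6 hours at 37 °C before seeding.

Include peptide-free strips given the same alkali, which can itself alter adhesion. After a few hours, shake at 50 rpm for 10 minutes and count attached and floating cells. Score orientation over two days.

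Retention over weeks is unproven, so track fluorescent peptide before attempting long differentiation cultures.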